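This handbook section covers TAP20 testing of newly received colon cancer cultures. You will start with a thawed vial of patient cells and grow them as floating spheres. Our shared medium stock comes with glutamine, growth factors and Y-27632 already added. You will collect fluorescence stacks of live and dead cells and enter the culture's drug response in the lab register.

1. Prepare medium without Y-27632 and grow spheres in both versions. The supplement abolishes TAP20's core killing, so the shared stock alone can give false negatives. Results differ between labs, so check every new culture.

2. Plate 3,000 cells per well in 96-well ultra-low-attachment plates. After three days, add vehicle or 5 µM TAP20 for 72 hours. Keep the glutamine, because this killing needs no added starvation.

3. Examine vehicle spheres for viability, growth and compaction, since stalling after withdrawal can also conceal a response.

4. Score stained cores against their own medium's vehicle, so that medium effects aren't credited to the drug.

5. If both sets are negative, check TP53, which this killing requires in colon cancer lines. Confirm that TAP20 blocks starvation-induced ATF4 in monolayers and kills LoVo spheroid cores without Y-27632, to show that the drug and assay work.

6. Register both results. Killing only without Y-27632 rules out a "resistant" entry. For two negatives with working controls, write "no killing at this dose and time". For a negative with failed unsupplemented controls, write "undetermined".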